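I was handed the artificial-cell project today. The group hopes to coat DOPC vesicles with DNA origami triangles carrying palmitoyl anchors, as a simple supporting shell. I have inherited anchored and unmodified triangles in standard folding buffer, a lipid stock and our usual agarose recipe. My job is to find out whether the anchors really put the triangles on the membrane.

Our buffers contain magnesium, which could glue even unmodified triangles to DOPC. Could I just add NaCl? No, it would disperse in the wells, where tank magnesium could restore sticking.

I will therefore filter-exchange the triangles into HEPES with 500 mM NaCl to support folding, make matching vesicles, and run a chilled gel, leaving magnesium out of everything, including the tank.

Reports from elsewhere are mixed, so I need my own checks. The triangles must look intact under the microscope, and the unmodified ones must stay unshifted at my top lipid concentration.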